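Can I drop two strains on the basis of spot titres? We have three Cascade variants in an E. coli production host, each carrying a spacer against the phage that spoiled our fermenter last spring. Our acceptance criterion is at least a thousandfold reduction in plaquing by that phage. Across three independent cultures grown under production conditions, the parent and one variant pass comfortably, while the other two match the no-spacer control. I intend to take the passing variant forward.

Yes, drop those two and go ahead. Plaque assays become misleading when someone uses a negative result to claim that a variant has no DNA interference at all. Repeated infection cycles can apparently mask partial defence, and answering that question calls for plasmid transformation.

Your acceptance criterion, however, is reduced plaquing by this particular phage, and you measured exactly that under the conditions you care about. A variant that hindered an incoming plasmid while letting the phage plaque freely would still fail, so a transformation experiment could not change your choice.

Calculate efficiency of plating as the titre on each strain divided by the titre on the no-spacer control, using the same phage stock. Do this for each independent culture, and confirm that the chosen variant stays at or below 0.001. Where no plaques appear, report the detection limit instead of zero.

Record the two rejected strains as giving no detectable protection against this phage, and move the passing one on to your usual fermenter checks.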